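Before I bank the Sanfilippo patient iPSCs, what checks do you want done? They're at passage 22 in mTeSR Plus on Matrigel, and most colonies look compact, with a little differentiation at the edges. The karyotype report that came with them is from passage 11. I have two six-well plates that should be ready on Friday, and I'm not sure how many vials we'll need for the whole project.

I'd want mycoplasma, a fresh karyotype, identity and the patient's variants checked, but only mycoplasma needs an answer before Friday. Freeze on schedule and treat the bank as provisional until the rest comes back. A little edge differentiation is normal, so just scrape it off before harvesting, aiming for under about 10%.

- Test spent medium for mycoplasma now, ideally from antibiotic-free cultures, and look for other contamination.
- Repeat G-banding, because eleven passages is enough for an abnormal clone to take over. Add a SNP array or targeted copy number assay if you can, since G-banding usually misses the common 20q11.21 gain.
- Send DNA for STR profiling against the donor or supplier's record, and Sanger sequence the reported variants.
- Check OCT4 and TRA-1-60 by staining or flow, looking for roughly 90% positive cells. Trilineage differentiation can wait if the supplier has documented it.
- Confirm the enzyme deficiency for your Sanfilippo subtype against a healthy line before starting experiments.

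You don't need the project's total vial count yet, because this can be your master bank. Freeze ten wells at 70 to 80% confluence, which should give about 20 vials at two per well, each with roughly half a million to a million cells. Pellet one remaining well for DNA and passage the other for karyotyping and staining. Later, expand one master vial into a working bank of 20 to 30, repeating as needed.

Harvest as small clumps with EDTA or ReLeSR, resuspend gently in 1 mL cold CryoStor CS10 per vial, and cool in a freezing container at minus 80°C overnight. Label the vials beforehand and arrange Saturday's transfer to liquid nitrogen, ideally split between two tanks.

After a week, thaw one vial with 10 µM Y-27632 for the first day, and keep a culture going until you know it recovers. If the karyotype is abnormal, request an earlier passage rather than building on this bank.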